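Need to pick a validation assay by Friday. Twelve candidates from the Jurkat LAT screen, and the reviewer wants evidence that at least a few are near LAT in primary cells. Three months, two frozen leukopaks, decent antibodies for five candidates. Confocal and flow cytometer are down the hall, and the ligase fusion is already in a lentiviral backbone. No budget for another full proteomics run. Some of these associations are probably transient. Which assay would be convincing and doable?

I'd use in situ proximity ligation on the five candidates with antibodies. It tests endogenous proteins independently of your screen, and fixation catches transient associations.

1. Confirm that each antibody stains fixed cells and pairs with a LAT antibody from another species.
2. Rest thawed T cells overnight, then fix unstimulated and after 2, 5 and 15 minutes of stimulation. Use directly conjugated probes if the secondaries would recognize your stimulating antibodies.
3. Include LAT with SLP-76 as a positive, plus single-antibody and unrelated membrane protein negatives.
4. Count spots blind in about 100 cells per condition from both donors.

If the antibodies fail in imaging by week three, transduce your fusion and blot streptavidin pulldowns against a membrane-targeted ligase control, confirming labeling first. With UltraID, expanded primary T cells can need up to 500 µM biotin for 2 to 16 hours, so titrate dose and time afresh for your ligase.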